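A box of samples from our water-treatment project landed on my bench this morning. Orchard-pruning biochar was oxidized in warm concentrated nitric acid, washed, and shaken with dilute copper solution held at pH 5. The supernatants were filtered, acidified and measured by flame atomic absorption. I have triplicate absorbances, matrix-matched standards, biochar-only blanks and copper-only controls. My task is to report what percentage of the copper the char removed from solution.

Nitric-oxidized biochar and an absorbance at one wavelength make me think of a problem with dye assays. Such char can leak brown fragments even after washing, and they appear to bind dissolved dye and shift its band roughly 35 nm toward the red. The reading at the old maximum then falls although the dye is still there, and subtracting a biochar blank does not restore it. With a dye measured in a cuvette, I would want full spectra before quoting a number.

These readings, though, come from copper atoms in a flame. The flame breaks down dissolved complexes, and the atomic line stays at the same wavelength whatever the copper was attached to beforehand. There is no molecular band to shift. Any copper held in solution by char fragments is counted as still in solution, which is just what a removal figure requires. I can work up the data in the standard way.

1. I will fit the calibration from the matrix-matched standards and confirm that the sample readings lie within its working range. Anything above that range gets diluted and read again.
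2. I will convert all the absorbances to concentrations, allowing for dilution, including the added acid.
3. I will subtract the biochar-only blank from each test to allow for background copper. The corrected value is Cf.
4. I will take C0 from the copper-only controls, so that losses to tubes and filters are not credited to the char.
5. I will compute 100 × (C0 − Cf)/C0 for each replicate and give the average and standard deviation.

I will send this out as percent copper removed, stating the pH, char dose, initial concentration and shaking time. The measurements already in hand are the right ones for the question.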